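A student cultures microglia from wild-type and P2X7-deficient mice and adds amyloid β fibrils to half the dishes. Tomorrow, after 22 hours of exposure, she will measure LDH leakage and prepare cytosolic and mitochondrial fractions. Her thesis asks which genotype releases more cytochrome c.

1. Why might cytosol mislead her?

Released cytochrome c appears to leave in microvesicles, with P2X7-dependent loading. Wild-type cells could release more yet retain less.

2. What should she compare?

She should normalize mitochondrial cytochrome c to a stable mitochondrial marker, then compare 100 × (1 − treated/untreated), calculated within each genotype.

3. Would low LDH justify discarding the medium?

No, intact cells shed vesicles too. Because export remains tentative, she should test it by removing cells at 800 × g, sedimenting vesicles at 10,000 × g, and probing them for cytochrome c.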